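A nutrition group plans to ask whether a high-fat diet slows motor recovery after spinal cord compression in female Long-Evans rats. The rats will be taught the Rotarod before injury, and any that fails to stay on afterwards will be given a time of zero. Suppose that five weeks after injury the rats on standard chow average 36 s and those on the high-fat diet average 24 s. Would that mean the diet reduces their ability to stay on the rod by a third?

Those means alone would not establish it. After severe thoracic contusion, some trained male Wistar rats do not grasp the rod at all. With females of another strain and a different injury, that is a risk to check. The checks follow from how a mean is produced.

1. Let p be the fraction that makes no attempt, and let m be the mean latency of those that try, including any that fall immediately. The recorded mean is p × 0 + (1 − p) × m, or (1 − p)m.

2. One mean cannot reveal two unknowns. If every rat tries, the groups really last 36 and 24 s. But with m = 48 s in both groups, non-attempting fractions of a quarter and a half give those same means.

3. Therefore p must be observed. Before testing, define an attempt as a forepaw grasp and fix the analysis rule. Have a blinded observer score every filmed trial for grasp, separately from latency, and report non-attempts by group and week.

4. Knowing p does not say which mean reflects ability. If rats decline regardless of ability and diet, m estimates it fairly and the zeros shrink group differences. If non-graspers are the most impaired, their zeros are roughly right and m overstates recovery. Calculate both comparisons and say whether the conclusion changes.

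5. Choosing between them takes other evidence. Allow a fixed number of retries, and compare non-graspers with rats that stay on for that week's open-field locomotor score, body weight, pain signs and cage-lid grip. Good retries, or a match on all four, make refusal likely. Clustering at low scores or high weights warns that exclusion can bias the result, which matters especially when the diet may add weight.

If nearly all rats attempt, use plain latency. If the check points to refusal, first try treating persistent non-attempts as missing. Otherwise, judge the diet with the zeros included.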